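A protein that crystallises straight off the purification column may refuse after a stay in the fridge. Some proteins slowly switch between single and paired molecules, so a carefully separated fraction turns back into a mixture without anyone touching it.

Respiratory syncytial virus has a one-way version of the problem. A protein on its surface spontaneously snaps into a new shape over a few refrigerated days, and certain antibodies stop recognising it. In each tube, the material stays while its arrangement changes.

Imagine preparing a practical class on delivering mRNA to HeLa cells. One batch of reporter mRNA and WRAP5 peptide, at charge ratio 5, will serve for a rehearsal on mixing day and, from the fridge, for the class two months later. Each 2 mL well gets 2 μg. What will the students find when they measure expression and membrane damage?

One mixture is being used at two ages, and molecules that can move have time to settle differently. Here the shifting component is probably loose peptide, which harms membranes and may slowly join the particles or the tube wall. The rehearsal could thus overstate the damage, leaving students to think their assay has failed.

No analogy supplies that direction, but limited evidence on WRAP5 does. Fresh particles at this dose release roughly 20–40% of the cells' lactate dehydrogenase, an enzyme used to track leakage. After 30–90 days mixed at 4 °C, they release very little and still express well.

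Expect the students to see good expression and healthier cells. Write the mixing date into the formulation, and save unmixed peptide and frozen mRNA so that they can run a fresh batch on the same plate.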